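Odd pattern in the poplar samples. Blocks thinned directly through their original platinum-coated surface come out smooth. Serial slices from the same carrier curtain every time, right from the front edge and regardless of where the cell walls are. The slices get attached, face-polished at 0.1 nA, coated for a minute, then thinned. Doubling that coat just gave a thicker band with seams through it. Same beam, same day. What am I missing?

My best bet is a missing platinum cap before the face polish. Fresh slices have bare tops, so even at 0.1 nA the beam can carry their roughness down the leading face. Those grooves, plus steps and redeposited material, seed seams, which then start curtains. A longer coat just extends those seams.

After attachment, coat the tops for about 20 seconds, perpendicular to the gas needle. With the grid perpendicular to the ion beam, cut the leading face back through that cap by 1 to 2 µm at 1 nA. Polishing the broad surfaces won't smooth that edge. Return to the milling angle and coat the face for your usual minute. Capping doesn't help in every lab, so compare a few capped and uncapped slices, polished identically.

The other likely cause is coating geometry. If the face is shadowed by a grid bar or receives gas at a grazing angle, the coat can grow porous even on a smooth surface. Turn it towards the needle and try three 20 second deposits, curing each briefly with the ion beam.

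To distinguish them, image one face before and after coating. Seams that line up with existing ridges implicate the surface, so check that the cap survived polishing. Seams on a smooth face implicate deposition. Trim off any failed coat before trying again.

If neither helps, orient the lift-out so that every slice keeps the original platinum as its leading edge, since you know that surface mills well.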